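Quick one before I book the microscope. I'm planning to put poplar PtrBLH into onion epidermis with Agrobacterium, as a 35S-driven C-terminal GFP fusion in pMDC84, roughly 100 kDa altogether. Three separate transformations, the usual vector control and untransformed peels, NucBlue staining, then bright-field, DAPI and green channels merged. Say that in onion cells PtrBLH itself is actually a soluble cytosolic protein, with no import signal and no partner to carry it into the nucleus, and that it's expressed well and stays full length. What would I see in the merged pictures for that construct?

I'll start with where a soluble protein can go in an onion epidermal cell. The vacuole fills most of the volume, so the cytosol is a thin layer against the wall, a few strands crossing the vacuole, and a pocket around the nucleus. Free GFP, at 27 kDa, diffuses readily through nuclear pores, but a 100 kDa fusion is well above the rough 40–60 kDa range for efficient passive entry. That limit is soft, so I wonder about leakage over a few days of expression. At this size, with no import route and no cleavage releasing GFP, I'd expect a faint nuclear signal at most.

My bigger concern is that the cytoplasm wrapped around the nucleus could make it look green. Onion nuclei are often flattened against the wall, and a widefield image or maximum projection superimposes the cytoplasm above and below them on the NucBlue signal. That can give some apparent overlap, but these nuclei are large enough that an optical section through the middle should resolve a dark interior. I'd book a confocal if possible.

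So in the merged pictures, I'd expect transformed cells to have a thin green outline just inside the bright-field wall, green cytoplasmic strands, and a green ring or crescent around a nucleus that stays blue rather than turning cyan. The vacuole would be dark. A line profile through the nuclear midplane should show green peaks on either side of the blue peak. A control that expresses free GFP would show the same cytoplasmic pattern plus a green-filled nucleus, while untransformed peels would show blue nuclei and only weak wall autofluorescence.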